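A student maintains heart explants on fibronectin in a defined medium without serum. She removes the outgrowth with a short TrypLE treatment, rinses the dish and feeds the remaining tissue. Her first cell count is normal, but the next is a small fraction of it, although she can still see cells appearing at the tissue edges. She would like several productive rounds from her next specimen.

**1. What best explains the drop?**

The tissue still releases cells, but they cannot attach. TrypLE probably stripped the fibronectin, and no serum was present to replace it.

**2. What should she change?**

After each collection and rinse, she should apply 10 µg/mL fibronectin in saline for 30 minutes, then feed. Residual coating and cell-deposited matrix are unreliable substitutes.

**3. How can she confirm the benefit?**

Because evidence is scant and the effect may depend on her setup, she should compare second harvests from matched dishes with and without recoating.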